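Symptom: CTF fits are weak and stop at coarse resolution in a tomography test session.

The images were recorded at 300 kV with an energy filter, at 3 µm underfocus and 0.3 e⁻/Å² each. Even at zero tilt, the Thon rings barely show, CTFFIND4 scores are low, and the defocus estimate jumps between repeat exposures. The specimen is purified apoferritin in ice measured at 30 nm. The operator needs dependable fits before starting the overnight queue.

Raise the dose per image, trying about 3 e⁻/Å² on a spare hole, and take fewer tilts if needed to stay within your total. Extra exposure generally fails to extend fits in untilted cellular lamellae already receiving about 1–9 e⁻/Å². There the limit tracks thickness, probably because the spread of defocus through the slab washes out the outer rings. Your 30 nm layer has very little such spread, so shot noise is the natural explanation for these faint spectra. Refit, confirm that the rings reach further and the defocus estimates agree, and start the queue.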